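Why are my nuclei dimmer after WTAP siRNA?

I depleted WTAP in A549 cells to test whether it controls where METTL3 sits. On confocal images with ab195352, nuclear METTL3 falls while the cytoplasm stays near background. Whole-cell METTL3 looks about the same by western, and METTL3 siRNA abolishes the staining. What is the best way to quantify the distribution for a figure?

Repeat the staining with Proteintech 15073-1-AP before quantifying. Dimmer nuclei with unchanged total protein suggest relocation, and ab195352 is nearly blind to cytoplasmic METTL3 in immunofluorescence, despite working on blots. Your siRNA test cannot detect that failure. As this is a single-laboratory observation, confirm that any new cytoplasmic signal rises in step with clean cytoplasmic fractions and with tag staining of tagged METTL3. Then plot background-subtracted nuclear and cytoplasmic means and their ratio. Reprocessing your current images will not restore the missing signal.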